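Dear colleague,

Read hastily, two clean magnetic resonance peaks, one free and one calcium-bound, seem to account for all the calcium indicator in red cells. Yet a third form, also carrying calcium and probably attached to protein, sinks into the baseline at room temperature, so uptake reads low.

Likewise, an antibody against a receptor's HA tag can give a handsome band while missing the abundant mature receptor, for unknown reasons. Each signal is real, but covers only some forms of its target.

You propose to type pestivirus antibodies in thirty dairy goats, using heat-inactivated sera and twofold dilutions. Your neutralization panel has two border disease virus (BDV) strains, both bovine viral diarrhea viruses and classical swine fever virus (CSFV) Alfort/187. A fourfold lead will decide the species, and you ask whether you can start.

Whenever one detector covers a varied group, unrecognised members drop out of the result. Your BDV titer could be the convincing band, while Alfort/187, of genotype 1, leaves the larger response unseen. Sheep infected with a CSFV-related ovine pestivirus neutralize genotype 2 well, yet generally rank BDV above genotype 1, possibly through epitope differences. In goats, I can only suspect the same mistyping.

Warming broken cells reveals the missing peak, but you need different test viruses. Include two genotype 2 strains from the outset, and ideally the ovine virus. Compare the highest endpoint titer for each species, and if genotype 2 leads the other species fourfold, ask the veterinary authority to exclude swine fever.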